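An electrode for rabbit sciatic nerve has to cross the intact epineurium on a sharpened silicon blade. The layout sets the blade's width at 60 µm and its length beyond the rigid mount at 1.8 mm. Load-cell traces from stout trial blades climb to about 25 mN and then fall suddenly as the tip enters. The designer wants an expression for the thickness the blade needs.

Size the blade as a fixed-free column, and add the safety margin afterward.

Each trace rises because the sheath resists the tip, compressing the blade until puncture at force F. Throughout that rise, the point can slip across the curved surface or move sideways with the nerve. Lateral support is therefore unreliable, however sharp the blade.

A clamped column with an unsupported tip bows as y = δ[1 − cos(πx/2L)], where δ is tip deflection and L is length. Substituting into the moment balance EIy'' = P(δ − y) gives P = π²EI/(2L)². Setting P = F and I = wt³/12 yields

t = [48FL²/(π²Ew)]^(1/3).

For modulus E = 169 GPa and width w = 60 µm, the thickness is 34 µm. Conventional pinning replaces 2L with 0.7L and gives 17 µm. That blade has only an eighth of the required stiffness, which even a fourfold margin cannot restore.

Update F for the new thickness, recalculate, and then allow for scatter and tolerance. The mechanism is partly inferred from excised ganglia, so verify it by filming insertions into fresh nerve while recording force.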